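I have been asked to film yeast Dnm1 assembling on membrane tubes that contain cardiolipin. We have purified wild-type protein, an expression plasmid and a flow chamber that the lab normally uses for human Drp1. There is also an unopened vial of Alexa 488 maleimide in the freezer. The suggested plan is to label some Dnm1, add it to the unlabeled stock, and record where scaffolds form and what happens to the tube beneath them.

I first need to know whether the fluorescent molecules work by themselves. In a mixture, unlabeled protein could do all the remodeling while my images miss much of the working scaffold.

Human Drp1 isoform 3 shows the risk. A tenfold excess of Alexa 488 maleimide for an hour at room temperature essentially abolishes its lipid-stimulated GTPase activity. Results vary between labs, and Dnm1 may differ, so I will use the human conditions only to start my own comparison.

1. I will make monomeric EGFP fusions at each end and a BODIPY-FL iodoacetamide conjugate, checking solubility and aggregation. GFP impairs Drp1 at either end, with no agreement on which is better. BODIPY can preserve stimulation but raises basal activity, possibly through aggregation, and has not been shown to support severing.

2. I will assay each candidate alone beside wild type, using 1 µM protein and 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂. Each runs with and without 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC), with phosphate followed by malachite green. Stimulation is the rate with liposomes divided by the rate without. Provided wild-type Dnm1 is stimulated, a ratio near one disqualifies a candidate. I will compare absolute rates too.

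3. I will incubate each candidate alone with tubes for ten minutes, wash, and confirm binding.

4. I will image only a candidate that passes both tests. One working Drp1 recipe is 0.5 µM C-terminal fusion plus 0.5 µM unlabeled protein, in the same buffer with 1 mM GTP at 25 °C, on 25 mol% cardiolipin tubes.

5. In the lipid channel, I will compare any cutting with that by unlabeled protein at matched radii, lowering the probe's share if it suffers. I must check the tubes before blaming the probe. Without adaptors, Drp1 needs about 20 mol% cardiolipin, cuts less above a 200 nm radius and fails above 250 nm. Dnm1's requirements need their own check.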